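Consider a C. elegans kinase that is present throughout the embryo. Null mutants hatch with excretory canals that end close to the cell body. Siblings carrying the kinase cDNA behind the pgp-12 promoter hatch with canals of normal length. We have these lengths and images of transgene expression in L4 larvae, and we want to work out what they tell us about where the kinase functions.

Length at hatching records embryonic activity. Rescue therefore implicates some cell or cells expressing the transgene before hatching, which L4 images cannot identify. Because pgp-12, like glt-3, has additional embryonic expression, action inside or outside the excretory cell predicts the same rescue. Separating them requires imaging embryos and narrowing expression, for example with the T28H11.8 promoter, or depleting the kinase locally. The same logic governs ZF1 depletion: total loss combines driver-induced loss with early somatic loss through endogenous ZIF-1. Hence, score tag-only, no-driver animals, and use zif-1(gk117) if the kinase is needed early.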